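Blocking acidification inside cells is meant to reveal whether a virus depends on it. Yet a blocker present throughout infection can leave the harvest normal, while the same dose newly added mid-cycle reduces it greatly. Cells possibly adapt, though this is unproven. More generally, an ongoing treatment can understate what a new one does.

Exercise.

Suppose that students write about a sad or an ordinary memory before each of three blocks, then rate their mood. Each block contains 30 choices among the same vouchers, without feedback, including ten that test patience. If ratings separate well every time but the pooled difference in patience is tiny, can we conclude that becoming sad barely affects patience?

Solution. Most of the evidence comes from people who have already had the treatment, and such people may respond less. Repeated writing resembles the ever-present blocker, and pooled patience the final harvest. A sizeable initial effect could be dismissed.

Repeated film inductions can sustain ratings while their effect on choices shrinks, so that three equal blocks lose perhaps a third to a half. The cause is unknown, and writing may behave differently. Withhold the conclusion and plot the group difference by block, which should slope downwards if fading is responsible. Unless it proves stable, retest with the patience trials concentrated after the first memory.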